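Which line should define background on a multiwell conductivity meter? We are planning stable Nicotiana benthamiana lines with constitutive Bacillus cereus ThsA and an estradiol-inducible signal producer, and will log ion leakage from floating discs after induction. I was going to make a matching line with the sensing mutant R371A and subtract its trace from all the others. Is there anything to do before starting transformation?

First express R371A and wild-type ThsA transiently without the producer, comparing NAD+ at about 40 hours at similar protein levels, then leakage from day three. Greater depletion by R371A means it is autoactive. Expect that in this host, where the mutation can kill tissue, probably because the sensor domain also keeps the enzyme in check. You could struggle to recover lines, or end up subtracting real death as background. Another pocket substitution may do the same. Use catalytically dead N112A for background, and wild type with a dead producer to test signal dependence.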